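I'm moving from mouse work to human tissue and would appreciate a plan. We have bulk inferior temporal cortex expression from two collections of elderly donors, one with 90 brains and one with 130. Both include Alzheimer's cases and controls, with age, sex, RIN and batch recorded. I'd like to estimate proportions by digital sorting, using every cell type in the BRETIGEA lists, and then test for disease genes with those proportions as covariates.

Choose the cell types before trusting any proportions. Digital sorting will assign a share to oligodendrocyte progenitors (OPCs) even though their BRETIGEA markers carry little common signal in elderly cortex. Your starting set should be neurons, astrocytes, microglia, oligodendrocytes and endothelial cells.

Within each collection, build a Pearson correlation matrix for the 100 leading markers of each of the six types, and take its off-diagonal median. A value near 0.1 favors removal, whereas about 0.4 or above is reassuring, though neither is a firm threshold.

Follow that with 100 estimation runs on random subsets, taking 50 of the leading 500 markers per type and 25 of 250 for OPCs. Correlate proportions between runs, and reject types that are both incoherent and unstable. Simply comparing the top 50 with the top 100 would flatter them, because the lists overlap.

Re-estimate the accepted types using median linear-scale marker expression. Model each collection's uncorrected expression on diagnosis, your four recorded covariates and the proportions, leaving one out as the reference if they total one. Then see which disease genes replicate.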